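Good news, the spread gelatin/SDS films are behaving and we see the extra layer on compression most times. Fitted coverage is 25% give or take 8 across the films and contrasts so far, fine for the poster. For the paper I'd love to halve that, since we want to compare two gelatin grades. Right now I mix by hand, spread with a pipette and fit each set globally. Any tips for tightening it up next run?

I'd standardise the mixing first, since gelatin/SDS aggregates depend on how the solutions meet. Dissolve the gelatin at about 40 °C for a fixed time, add equal volumes in the same order at a set stirring speed, and spread at the same sample age. Use a glass syringe with a steady drop rate, and keep temperature and compression history identical.

Before the run, refit the films with the monolayer and thickness shared, but the extra layer's SDS and gelatin free for each, allowing zero. If repeats of one contrast scatter beyond their error bars, preparation is the limit. If coverages group by contrast, deuteration may be changing the layer. That's unproven for gelatin, so check with ellipsometry. If each is poorly determined, constrain the thickness and count longer in the most sensitive contrast.

Four independent films per grade give a standard error of about 4 points, while six to eight make a safer comparison. Alternate the grades, compare them in the same contrast, and report films without the extra layer too.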